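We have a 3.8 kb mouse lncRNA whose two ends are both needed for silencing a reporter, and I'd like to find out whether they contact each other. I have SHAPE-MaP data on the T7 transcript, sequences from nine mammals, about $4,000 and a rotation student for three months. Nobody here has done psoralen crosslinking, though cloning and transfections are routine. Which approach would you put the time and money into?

I'd put it into compensatory mutagenesis with your silencing reporter, which uses your existing skills and tests whether a contact matters.

Spend two weeks finding candidate helices. Run the ends against each other in IntaRNA, and fold the full transcript with no distance limit, both with and without SHAPE restraints. SHAPE describes the dominant refolded conformation and can hide pairings that are transient or need proteins, so keep candidates with reactive strands or local partners. Rank by pairing probability within each fold and by conservation. Nine mammals can help rank candidates but will rarely give significant covariation.

Pick three helices, perhaps the best shared one and the best unique to each fold. Change three or four bases on each side separately, then combine them to restore pairing. Two designs per helix makes 18 constructs. Allow roughly $2,000 for cloning and sequencing and $1,000 for assays, with three independent transfections and RT-qPCR to check lncRNA levels. Two defective singles and a rescued double are strong evidence of contact, though failed rescue doesn't exclude it.

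If no convincing helix emerges, use the remainder to test whether separately transcribed ends associate on a native gel containing magnesium, then locate the site with blocking oligos. If they don't bind, a contact that needs proteins or two independent domains becomes likelier, and finer deletions are the best use of the student's time.

I'd save psoralen for a later collaboration, since establishing it could consume the whole rotation.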